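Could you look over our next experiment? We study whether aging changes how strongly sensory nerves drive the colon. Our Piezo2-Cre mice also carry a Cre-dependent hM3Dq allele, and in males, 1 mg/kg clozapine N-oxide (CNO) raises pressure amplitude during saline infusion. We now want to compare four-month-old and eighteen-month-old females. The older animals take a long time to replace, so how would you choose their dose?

Most people would start low and work upward, or inject intrathecally to keep the drug local. Please do neither. Your male dose is lethal to females of this cross, even about a hundredth of it can impair breathing, and intrathecal dosing also causes dyspnea. Lung afferents are the suspected cause, though that is unproven.

Change where the receptor is expressed. Use Piezo2-Cre mice that never inherited hM3Dq, because adding virus to your present animals leaves the danger intact.

Two months before each target age, mix about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry with 20 µL of saline. Inject it at four sites along 1 cm of colonic muscle wall, 3 cm from the anus. On test day, measure pressure before and within one to two hours after 2 mg/kg intraperitoneal CNO. Observe breathing closely, especially in old mice, for which I cannot vouch. Verify labeling in T13–L2 and L6 ganglia, with none in L4.

Run age-matched males as positive controls. Females may show no increase at either age, so a flat result need not reflect aging or underdosing.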